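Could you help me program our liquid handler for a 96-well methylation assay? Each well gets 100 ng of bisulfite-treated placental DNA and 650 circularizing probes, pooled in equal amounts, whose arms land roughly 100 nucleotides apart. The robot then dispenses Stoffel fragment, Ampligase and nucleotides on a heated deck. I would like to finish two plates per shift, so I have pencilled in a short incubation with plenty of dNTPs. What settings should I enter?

Schedule an overnight run instead: 16 hours at 50 °C, beginning with 5–50 nM dNTPs. Extra nucleotide speeds synthesis, but correct circles compete with empty and chimeric ones, and their share can fall. Because other groups' experience is mixed, use your first plate to test 5, 50 and 500 nM, each at 50 and 53 °C. Sequence those wells, shortlist the settings with high insert fractions, and program whichever reaches the most targets. With an equal, unadjusted probe pool, budget for losing around half your sites.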